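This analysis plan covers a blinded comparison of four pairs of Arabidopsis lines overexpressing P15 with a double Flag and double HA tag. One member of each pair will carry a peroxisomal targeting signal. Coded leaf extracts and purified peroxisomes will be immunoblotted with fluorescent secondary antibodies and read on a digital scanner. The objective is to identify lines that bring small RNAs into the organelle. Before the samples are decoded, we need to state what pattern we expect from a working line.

A working line may show abundant fusion in total extract and barely any in peroxisomes. This fusion can deliver small RNA in Arabidopsis while giving that pattern, even with an antibody against P15 itself. A minimum band intensity could therefore exclude working lines, so faint lines will be judged by their cargo.

1. We will confirm expression by ordinary blots of total extract, and select a known small RNA cargo present in total RNA from both members of each pair. Without that check, an empty control lane could just mean that the plant lacks the RNA.

2. We will harvest 20 g of rosettes per sample after 16–20 hours in the dark, keep them unfrozen, and purify peroxisomes from each pair in parallel. Both preparations must contain similar amounts of hydroxypyruvate reductase, the peroxisomal marker.

3. We will probe both fractions for the selected RNA. This is the deciding measurement, because cargo that appears only with the signal shows targeting-dependent delivery. We expect that result from a working line even when its protein band is poor.

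4. We will load more peroxisomal protein for the fusion than for the marker, choosing the amount from a loading series. The fusion may remain hard to see.

5. If a stronger band is needed, we will compare tagged and untagged P15 with the same signal, loading and anti-P15 antibody. The tag is a possible cause of the weak band, and this comparison will settle whether it matters. If the untagged band is stronger, removing the tag will be the first thing we try.

After decoding, a clear, signal-dependent band will be accepted as evidence of targeting. Lines with neither detectable protein nor cargo will be classed as unproven for import. Lines with a faint band whose cargo arrives only with the signal will be kept.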